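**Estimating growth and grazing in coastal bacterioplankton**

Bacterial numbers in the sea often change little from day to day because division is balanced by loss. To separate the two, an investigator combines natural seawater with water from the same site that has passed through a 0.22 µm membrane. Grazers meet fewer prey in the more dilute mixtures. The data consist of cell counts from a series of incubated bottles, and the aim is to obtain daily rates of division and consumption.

Begin by assuming that the diluent still contains roughly a tenth of the original prokaryotes. Small and slender cells cross these membranes, with about 9-15% passing polyethersulfone and different shares passing other materials. Plan with

N₀ = N × [D + (1 − D) × f],

where N is whole-water abundance, D is the whole-water fraction and f is the passage fraction. At f = 0.12, a 20% mixture starts at 30% of N. Treating the diluent as empty would add about 0.4 per day to growth over 24 hours and exaggerate grazing too.

Because the default is based on limited coastal data, measure f for every batch as filtrate count divided by whole-water count. Set the cytometer threshold to include dim cells, and never subtract filtrate as a blank. Count each mixture at time zero, calculate ln(Nₜ/N₀)/t, and regress this on D. The intercept estimates growth and the negative of the slope estimates grazing.

Incubate filtrate alone as well. Its cells can multiply, and they are enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea.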